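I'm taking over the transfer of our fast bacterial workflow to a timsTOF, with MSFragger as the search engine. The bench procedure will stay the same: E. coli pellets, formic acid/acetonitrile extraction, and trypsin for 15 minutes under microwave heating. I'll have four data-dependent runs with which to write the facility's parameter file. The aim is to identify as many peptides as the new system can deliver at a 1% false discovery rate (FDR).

Changing the spectrometer won't change what is in the vial. Brief, hot digests of these extracts contain many peptides with three, four or five sites left uncleaved. A template allowing two missed cleavages would exclude them before scoring, and its digestion summary would be blind to them too.

On Orbitrap data searched with MiCId against many species, allowing five typically returns two- to threefold the peptides. I can't assume that factor for a different instrument and engine, so I need to measure it here.

My draft file will specify five, with an upper mass of 6,000 Da. I must also inspect the maximum length and charge, or those could shut out the same peptides. Each run then gets searched four times, at limits of two through five, with only that parameter varying and the FDR held at 1%. Should the totals still be rising at five, I'll test beyond it.

The facility file gets the higher limit if the improvement is substantial. Flat or falling totals mean I write in two.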